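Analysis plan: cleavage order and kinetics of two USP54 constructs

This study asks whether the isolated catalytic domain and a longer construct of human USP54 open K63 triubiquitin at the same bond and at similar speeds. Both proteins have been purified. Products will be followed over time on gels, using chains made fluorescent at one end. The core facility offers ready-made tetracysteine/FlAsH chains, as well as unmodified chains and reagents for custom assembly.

The substrate will be labeled with TAMRA–maleimide, and the facility's FlAsH chains will not be used. FlAsH impairs USP54 and would bias rates downward, while compensating with enzyme would mask the bias. Its magnitude is not established, so it cannot be corrected during analysis.

**Preparation.** The proximal acceptor will be ubiquitin bearing a short tail with a lone cysteine in place of its terminal glycine. K63 diubiquitin at 180 µM will be extended with a tenfold acceptor excess using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C until exhausted. Following cation exchange, triubiquitin will receive 1.1 equivalents of dye in PBS with 1 mM TCEP for one hour at room temperature. A 5 mM DTT quench, dialysis and size exclusion will follow.

**Validation.** Working concentrations of each construct will be fixed on unmodified chains. Labeled and unmodified substrates will then be compared by Coomassie in matched reactions. Any slowing will be investigated with dye-free tagged chains and with unmodified chains plus free dye before measurements continue.

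**Data collection.** Initial conditions will be 3 µM chains and 300 nM enzyme at room temperature in PBS with 5 mM DTT. Sampling will span 1 to 60 minutes, adjusted to include low conversion. Samples will be separated on 4–12% Bis-Tris gels, with fluorescence recorded before Coomassie staining.

**Bond assignment.** Early fluorescent monoubiquitin accompanied by unlabeled diubiquitin will be scored as proximal cleavage, and early fluorescent diubiquitin as distal cleavage. Accumulation of diubiquitin is anticipated because it is a poorer substrate.

**Kinetics.** Constructs will be compared by apparent rates, obtained by fitting the intact fraction to exp(−k_obs·t). Catalytic efficiency will be measured separately by fluorescence polarization, with 50 nM TAMRA substrate and approximately 0.06–4 µM enzyme. The slope over the linear portion of k_obs versus enzyme concentration will estimate kcat/KM.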